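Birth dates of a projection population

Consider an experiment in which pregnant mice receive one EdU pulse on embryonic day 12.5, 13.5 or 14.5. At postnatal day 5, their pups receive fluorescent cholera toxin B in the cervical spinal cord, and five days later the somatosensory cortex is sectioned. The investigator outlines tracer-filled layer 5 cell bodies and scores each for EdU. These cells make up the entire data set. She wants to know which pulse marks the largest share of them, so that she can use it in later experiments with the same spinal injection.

A retrograde tracer identifies neurons whose axons took it up, but leaves the identity of all other neurons open. This matters when unlabeled cells are assigned to a class. Small internal capsule or peduncle injections, for example, mainly label neurons born on embryonic day 13.5 (E13.5) and miss a non-callosal cohort born at E12.5. Calling the remainder intra-telencephalic (IT) can make IT neurons seem to be born first. A question about IT birth dates therefore requires positive labeling, by saturating the corpus callosum at postnatal day 5, before transient axons are pruned.

In this experiment, however, every scored neuron contains tracer. No cell is classified by exclusion, and the answer will be applied to the same injection. The ordinary double-label count is correct, and proceeds as follows.

1. Confirm that each injection reached the intended spinal level, and exclude misplaced deposits.
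2. Sample matched sections of somatosensory cortex, drawing layer boundaries from a nuclear stain.
3. Outline traced cells with the EdU channel hidden, so that birth dating cannot influence selection.
4. Apply one threshold for strong EdU labeling throughout. Weakly labeled neurons may have been born after further progenitor divisions.
5. For each pup, divide the number of traced, strongly EdU-positive neurons by the number of all traced neurons.
6. Average pups within each litter, since they shared a pulse, and compare pulse days across litters. Count the plug morning as E0.5 in every group.
7. Choose the day with the highest fraction, taking the variation between litters into account.

The three fractions need not sum to one, because each pulse marks only cells copying their DNA during a short window. Report the result as the birth-date profile of layer 5 neurons labeled from the cervical cord at this age. A callosal injection is unnecessary for that conclusion.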